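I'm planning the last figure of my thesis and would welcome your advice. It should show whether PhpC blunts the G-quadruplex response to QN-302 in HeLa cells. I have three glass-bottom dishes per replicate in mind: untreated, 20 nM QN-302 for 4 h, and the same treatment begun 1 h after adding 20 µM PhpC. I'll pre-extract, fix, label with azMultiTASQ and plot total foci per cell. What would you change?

Add a fourth dish that receives only 20 µM PhpC for the full 5 h, and make it the reference for your combination. Under your conditions, PhpC alone multiplies cytoplasmic foci by roughly four to five. With three dishes, you would be unable to tell those extra foci from the ones QN-302 induces.

Handle all four dishes identically and lock your thresholds. Replace total foci with separate cytoplasmic and nuclear counts, since the nuclear increase with PhpC is smaller and less certain. For each compartment, plot QN-302 relative to untreated and the combination relative to PhpC alone, showing foci gained as well as fold change.

Expect a smaller fold change after PhpC. A higher starting count produces that by itself, so the figure needs support from γH2AX, a marker of DNA damage. PhpC alone does not shift γH2AX foci in HeLa cells, and it roughly halves the stabilizer-induced fold rise. Stain four more dishes per replicate for γH2AX, and in that panel compare the combination directly with QN-302 alone.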